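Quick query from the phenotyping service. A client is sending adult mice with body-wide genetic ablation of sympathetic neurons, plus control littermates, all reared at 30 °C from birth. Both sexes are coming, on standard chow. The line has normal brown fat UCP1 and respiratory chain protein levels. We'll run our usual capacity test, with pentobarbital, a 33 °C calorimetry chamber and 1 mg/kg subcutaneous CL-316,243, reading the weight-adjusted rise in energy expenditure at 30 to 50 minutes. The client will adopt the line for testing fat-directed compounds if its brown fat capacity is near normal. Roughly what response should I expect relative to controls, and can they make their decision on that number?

CL-316,243 acts directly on adipocyte beta-3 receptors, so the stimulus does not require sympathetic nerves. Their absence would matter chiefly through the tissue's history, since sympathetic activity recruits brown fat in cool conditions. At 30 °C from birth, however, controls have also received little thermogenic drive. Normal UCP1 and respiratory chain levels support similar machinery in both groups, and both should give the modest response typical of warm-reared mice.

Denervation can increase agonist sensitivity, but 1 mg/kg is essentially a maximal dose, so a shift in sensitivity should have little effect on the plateau at 30 to 50 minutes. Pentobarbital removes differences in activity while sparing brown fat thermogenesis, and the 33 °C chamber limits heat loss from poor vasoconstriction. Littermates and the usual weight adjustment, with sexes compared like for like, cover the ordinary differences between animals.

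The body-wide nature of the ablation is harder to dismiss. Whole-animal oxygen consumption measures what the circulation delivers as well as what the fat can burn. Stimulated fat dilates its vessels and needs much more blood, normally supplied through increased cardiac output and constriction elsewhere. Both adjustments depend substantially on sympathetic nerves. These mice will face that demand while anesthetized and warm, when blood pressure is already reduced, and a selective beta-3 agonist provides little direct cardiac or pressor support. Controls retain some reflex compensation. The modest demand of unrecruited fat softens the problem, but mutants could still be limited by perfusion with entirely competent adipocytes. Calorimetry alone cannot distinguish that from low capacity, whereas respiration measured outside the animal can.

Expect a response below controls, perhaps around half, although the direction is only moderately certain and the size is a rough estimate. The client should not decide on that number alone, because inadequate blood flow risks making normal brown fat look deficient. Base the capacity decision on CL-316,243-stimulated respiration in freshly isolated brown adipocytes from both genotypes.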